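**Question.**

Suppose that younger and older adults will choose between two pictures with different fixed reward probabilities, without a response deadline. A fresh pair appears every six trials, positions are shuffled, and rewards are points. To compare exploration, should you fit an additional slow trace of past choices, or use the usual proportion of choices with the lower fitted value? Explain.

**Model answer.** Slower responding in older adults might seem a problem, but without a deadline it costs them no trials.

The proportion is an indirect score, and such scores exaggerate a property in any group with more of another trait that raises them. In reversal tasks that trait is habit. A long-preferred option becomes the worse one, yet is still chosen for dozens of trials after values are relearned, which masquerades as exploration.

This needs an entrenched favourite that remains available after losing its worth. Here no picture lasts beyond six trials or changes its payoff, so a slow trace has little to capture. Use the usual proportion: extract pre-choice values, omit ties, calculate each person's share of lower-valued choices, and compare the age groups.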